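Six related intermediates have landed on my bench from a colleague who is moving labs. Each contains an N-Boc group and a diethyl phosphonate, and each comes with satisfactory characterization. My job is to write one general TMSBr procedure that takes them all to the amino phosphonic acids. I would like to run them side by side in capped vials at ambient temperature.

My first instinct is to keep the vials free of base and trust the amines to stay protonated. I cannot justify that, though. Silyl-mediated Boc removal need not make enough acid, and every vial will accumulate two equivalents of ethyl bromide. N-ethylation needs no heating, and pumping down afterwards will not undo it.

The general procedure must therefore supply a competing nucleophile from the outset. Each vial gets dry 3-mercaptopropyl silica, weighed in grams as 3.5 times the substrate mmol divided by the loading in mmol/g, plus 3.5 equivalents of triethylamine. I will keep those two paired, since the base presumably activates the thiol but could encourage alkylation on its own.

After adding dry acetonitrile under nitrogen, I will introduce eight equivalents of TMSBr at 0 °C and follow the room-temperature reactions by LC-MS. Workup will consist of filtration, evaporation, aqueous methanol treatment of both residue and silica, and desalting.

The generality of this approach is unproven, so I will try a little of each compound and inspect the desalted products for N-ethyl signals.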